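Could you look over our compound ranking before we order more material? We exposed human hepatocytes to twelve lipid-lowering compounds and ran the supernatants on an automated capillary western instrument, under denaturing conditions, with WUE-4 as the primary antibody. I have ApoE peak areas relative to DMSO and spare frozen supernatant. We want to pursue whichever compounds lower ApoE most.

Rank them after removing sialic acid. WUE-4 under-reads sialylated ApoE despite denaturation, so a compound that increases sialylation can look like a hit. Expect this antibody bias to carry over to capillaries, and test it directly.

Divide each spare supernatant, DMSO included, before adding SDS. Give one portion broad-specificity neuraminidase and the other buffer for an hour at 37°C, then run them together within the linear range. Make sure additional enzyme adds no area. Rank by digested compound area divided by digested DMSO area. A drop confined to the buffer-only portions points to altered sialylation.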